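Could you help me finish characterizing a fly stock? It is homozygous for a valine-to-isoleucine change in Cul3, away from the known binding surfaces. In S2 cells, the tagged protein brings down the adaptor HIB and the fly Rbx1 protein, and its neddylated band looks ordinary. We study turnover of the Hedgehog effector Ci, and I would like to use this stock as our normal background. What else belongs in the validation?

Add tests involving Ci itself. Your blots establish assembly, but a conservative change outside known interfaces can preserve assembly and still impair degradation, apparently by weakening adaptor–substrate binding. The precedent is a single human variant, so your flies may well be fine.

1. Express HIB and Ci with empty vector, wild-type Cul3 or your allele. Match expression, use a nonsaturating dose at which wild type clearly lowers Ci, and see whether your allele does likewise.

2. Repeat with a short proteasome block, since surplus undegraded Ci could conceal poor binding. Pull down HIB and compare Ci recovered per unit of HIB across the three conditions. A drop relative to wild type points to faulty capture.

3. Knock down Cul3 and HIB individually in your stock and several wild-type backgrounds, using a tissue where HIB normally limits Ci. Verify the knockdowns. If Ci accumulates only in the controls, the pathway is probably already off in your stock.

Give steps 2 and 3 priority, and adopt the background only if it behaves like the controls.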